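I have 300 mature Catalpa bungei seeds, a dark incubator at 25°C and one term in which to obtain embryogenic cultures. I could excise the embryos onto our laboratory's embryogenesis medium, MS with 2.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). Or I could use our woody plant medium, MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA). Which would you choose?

The first option's appeal rests on its reputation in other plants. A reputation like that suggests where to begin, but hormone responses differ enough between species that knowledge of the actual tissue should override it.

For mature embryos of this tree, the familiar choice is the poor one. High 2,4-D with little BA produces only brown callus that dies when subcultured, so you would probably lose both seed and term. This couldn't be deduced beforehand, its cause remains unknown, and it is documented for only one genotype.

Use the second medium, and expect green callus on nearly six explants in ten. Going up to 2.0 mg/L BA adds browning without a useful gain. Plate the embryos whole, separate the cotyledons, hypocotyl and plumule as they emerge, and score at 20 days.

The green, compact callus is your starting stock, though it isn't embryogenic yet. Subculture it under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Once it is yellow-green, switch to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and look for embryogenic tissue about three weeks later.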